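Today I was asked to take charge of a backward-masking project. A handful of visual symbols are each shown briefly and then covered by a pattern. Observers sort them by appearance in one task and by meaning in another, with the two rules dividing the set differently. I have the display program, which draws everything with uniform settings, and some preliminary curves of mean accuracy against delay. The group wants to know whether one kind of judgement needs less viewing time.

A hasty result could credit faster processing for what is really informed guessing. If the mask hides certain symbols best and one rule groups them together, an apparently empty display suggests the answer under that rule alone. My mean curves cannot exclude this.

So my main job is equalising detection symbol by symbol. I will run a present/absent pilot with the intended mask and half the trials blank, interleaving all symbols over onset intervals from chance to ceiling. I will jitter the mask so that its overlap offers no dependable hint.

For every observer, symbol and interval, I need d′ = z(hit rate) − z(false-alarm rate), using the shared blanks, with bootstrapped confidence intervals. I will look at intermediate intervals, where differences can show, and ask whether the faintest symbols share a response under either rule.

Then I will change individual contrasts or stroke widths, or replace the mask or symbols, and measure again. For equally frequent categories seen with probabilities a and b, guessing the first on a proportion c of unseen trials adds (c − 0.5)(b − a)/2. I can stop when that is small against the effect we expect. Both tasks will get the same adjusted symbols and common intervals clear of floor and ceiling.

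The main sessions still need a detection block and a breakdown of errors by symbol. For each observer I will fit the probability of seeing as s = 1 − exp(−(interval/α)^β), with an α for each symbol across tasks and one β. Accuracy is s + (1 − s)g, with g being the task's chance of guessing that symbol's answer. Blanks get a separate curve for seeing absence. If this beats an α-per-task model on AICc, I cannot claim different processing from the gap.

Support for this approach is slim and the matching is untested, so those checks matter. It will not equate the features the judgements require, and U-shaped masking would need a different curve.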